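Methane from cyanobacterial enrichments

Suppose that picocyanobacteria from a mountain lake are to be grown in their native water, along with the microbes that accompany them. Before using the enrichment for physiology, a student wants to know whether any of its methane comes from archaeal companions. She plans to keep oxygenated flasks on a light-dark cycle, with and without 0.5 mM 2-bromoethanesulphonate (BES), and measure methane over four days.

The customary calculation assigns control minus BES to methanogens, but it assumes that the inhibitor can only lower production or leave it alone. In oxygenated mountain lake water, this dose increases net production in roughly one incubation in three. Stress on photosynthetic bacteria is one possible explanation. Whether enrichments respond like fresh lake water is an open question, so the student must test hers.

She should run each treatment in triplicate, sample every 6–24 hours for the full 96 hours, and repeat on several dates. A short run can mislead because methane may fall before rising. At the start and finish, she should also collect cells for mcrA and methanogen 16S rRNA genes and transcripts, since early expression can vanish.

Lower production under BES, together with expressed markers, supports a contribution from methanogens. Production with markers absent throughout suggests another source. Equal rates alone cannot clear the enrichment, because stimulation could offset inhibition.

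If BES increases production, she should abandon the subtraction. Otherwise, she should rule on the archaeal companions only with the marker results in hand.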